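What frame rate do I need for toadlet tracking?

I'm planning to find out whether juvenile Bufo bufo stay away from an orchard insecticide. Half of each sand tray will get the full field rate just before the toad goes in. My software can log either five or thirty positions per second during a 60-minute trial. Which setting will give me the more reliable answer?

Your data arise as a toad sits, moves and sits again, while the camera repeatedly logs where it is. Extra frames describe that same hour in finer detail, and the hour itself is the weakness. With products these juveniles avoid, first-hour occupancy of sprayed sand is roughly half, although the 24-hour figure is typically a quarter or less. Either setting could make your insecticide look neutral, and a null result would apply only to those 60 minutes.

Check for side bias in unsprayed trays, then film each toad for about 24 hours with infrared for the night. Exclude a strip along the boundary and work out 100 × treated time / (treated time + clean time) for each animal. Compare those percentages with 50% using a Wilcoxon signed-rank test.

You need surprisingly few frames. One every 15 or 60 minutes puts the group mean within about one percentage point of continuous tracking, though a borderline effect may lose significance. Choose the lower frame rate and leave the camera running until the next day.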